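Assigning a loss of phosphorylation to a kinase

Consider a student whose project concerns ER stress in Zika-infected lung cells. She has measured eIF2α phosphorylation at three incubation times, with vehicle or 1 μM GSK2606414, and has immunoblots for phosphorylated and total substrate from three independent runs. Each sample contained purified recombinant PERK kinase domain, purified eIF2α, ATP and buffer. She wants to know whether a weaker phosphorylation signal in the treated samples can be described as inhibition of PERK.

Attribution depends on what else in the sample could respond to the compound. In A549 cells infected with Zika for two or three days, GSK2606414 can partly reduce IRE1α phosphorylation as well as block PERK. Experiments of that kind need phosphorylated and total IRE1α measured beside PERK at each harvest.

These reactions, however, contain a single purified kinase. There is no IRE1α to inhibit and no cellular network to carry crosstalk, so the ordinary interpretation holds.

The student should subtract background, confirm that the bands lie within the detector's linear range, and divide phosphorylated eIF2α by total eIF2α to obtain R. At each incubation time, percent inhibition equals 100 × (1 − R with compound / R with vehicle). A reaction lacking ATP checks that the phospho-specific antibody ignores unmodified substrate. She should favor times when product is still accumulating linearly, because a vehicle reaction that has plateaued makes inhibition look smaller. A reproducible decrease can then be reported as inhibition of PERK under these assay conditions.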